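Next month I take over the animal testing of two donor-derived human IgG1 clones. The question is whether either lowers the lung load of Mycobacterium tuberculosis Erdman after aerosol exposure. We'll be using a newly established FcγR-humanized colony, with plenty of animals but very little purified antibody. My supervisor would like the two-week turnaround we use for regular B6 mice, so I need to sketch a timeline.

I can't promise two weeks on the strength of B6 experience. At that point the humanized strain has fewer bacteria in its lungs with no treatment at all, and by week four the difference has disappeared. The reason is unresolved, but the practical risk is clear: I could spend our antibody on a comparison whose controls are too low to reveal much.

My default will therefore be an inoculum near 18 CFU, intraperitoneal doses of 50 μg one day ahead of infection and ten days into it, and lung plating at roughly three weeks. That needn't be the best possible timing for me to use it, since it does pick up protection in these mice.

With animals to spare, I can examine the shorter option without using any antibody. I'll put seven untreated humanized mice and seven matched B6 mice, co-housed if I can manage it, through a single exposure at our intended dose and plate at day 14. I'm looking for humanized counts that cluster tightly and would remain countable after the drop we expect.

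Until I have such numbers, the timeline says day 21.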